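In embryonic chick retina electroporated with plasmid reporters, a dominant-negative Onecut1-Engrailed repressor fusion raises the percentage of positive cells about 2- to 4-fold over the repressor alone for several photoreceptor enhancers. It does the same for the unrelated bipolar-cell Chx10 enhancer. If you call every significant increase specific, you can therefore tie an enhancer to one cell type's program on the strength of a response that an unrelated enhancer shares. An enhancerless reporter gives no warning, because it stays essentially silent under both effectors.

The rise is not universal. Some reporters stay flat, Thrb enhancers fall, and the rod-associated Rhodopsin promoter and an Nr2e3 enhancer rise far more, roughly tenfold or above.

The modest rise may be nonspecific activation by the fusion, or it may be a real consequence of blocking Onecut1, such as a general boost to retinal differentiation. Treat it as unresolved, since automatically dividing it out could discard true responses.

Comparison with the repressor alone is still enough to show that a reporter falls, or that the fusion changes it at all. To claim specific upregulation, add reference enhancers. Expect the broad rise with this fusion in chick retina. It isn't established for other fusions or tissues, but a few extra reporters are cheap, so include them there too.

Choose two or three references from different unrelated cell types, since one flat reference can miss the rise. Use the same backbone as your candidates. Make sure each gives countable signal at harvest, because near-zero baselines make fold changes unstable. One workable design is to electroporate each reporter with a constitutive marker and either effector, culture for three days, and use flow cytometry to score the percentage of marker-positive cells expressing the reporter. Fold change is the mean percentage with the fusion divided by the mean with the repressor alone.

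If all the references stay flat, use the ordinary comparison. If they disagree, use an independent knockdown to test whether an important candidate's rise comes from losing the factor. If they rise together, first try dividing each candidate's fold change by theirs. A confidence interval wholly above 1 shows that the candidate rises more, which implies specificity only if the references reflect a background it shares.

Above all, run unrelated enhancers beside your candidates under both effectors, and do not call a rise specific when they rise just as much.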